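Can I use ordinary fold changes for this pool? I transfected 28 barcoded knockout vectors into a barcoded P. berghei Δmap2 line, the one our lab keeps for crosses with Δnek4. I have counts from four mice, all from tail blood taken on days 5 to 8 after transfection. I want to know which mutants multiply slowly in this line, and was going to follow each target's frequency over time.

Yes, go ahead. The Δmap2 background becomes a concern after fertilization, when its barcode can drop below the expected half of reads and fluctuate in oocysts and sporozoites. That is a reason to prefer Δhap2 for mosquito screens. Your samples all come from blood, and these parasites have never mated, so that effect cannot have touched them. Divide each target's reads by total target reads, follow the daily change within each mouse, and compare across your four mice. Consistently declining targets are your slow growers.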